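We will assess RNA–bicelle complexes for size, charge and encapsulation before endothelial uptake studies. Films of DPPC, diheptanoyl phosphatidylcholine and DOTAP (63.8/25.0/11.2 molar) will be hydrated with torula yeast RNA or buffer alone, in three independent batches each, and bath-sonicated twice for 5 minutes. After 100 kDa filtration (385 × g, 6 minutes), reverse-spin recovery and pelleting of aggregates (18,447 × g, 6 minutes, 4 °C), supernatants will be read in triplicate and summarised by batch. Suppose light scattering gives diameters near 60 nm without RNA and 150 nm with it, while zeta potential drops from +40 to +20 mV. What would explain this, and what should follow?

Your two measurements fit the same electrostatic process. RNA phosphates bind DOTAP and offset part of its positive charge, lowering the zeta potential. RNA can also bridge neighbouring particles, which now repel each other less. A simple coating would add only a few nanometres, so growth from 60 to 150 nm suggests stacks, clusters or reorganised lipid, with the larger particles weighted heavily by light scattering.

I considered whether centrifugation could have created that difference by damaging the complexes. The 385 × g filtration is very gentle. Even at 18,447 × g, the stress from a 150 nm particle's buoyant weight is roughly a few pascals, orders of magnitude below what disrupts a bilayer. Such particles should sediment by a few millimetres at most in six minutes, while micron-sized aggregates pellet. You may lose some of the largest complexes, but that would tend to reduce the size difference, and your empty particles receive the same handling.

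The other consideration is that diheptanoyl PC is appreciably water-soluble, so heavy dilution can draw it from the rims and let discs fuse. At matched lipid concentration, buffer and temperature, this affects both preparations and is a poor explanation for an RNA-dependent change in both size and charge. It does mean that a claim about disc shape would need cryo-electron microscopy.

The likeliest explanation is that you have formed RNA–lipid complexes that remain positively charged, at a size reasonable for endothelial uptake. Go on to measure loading with RiboGreen, comparing intact samples with detergent-and-heparin totals and accounting for RNA in the filtrate and pellet. Add a nuclease challenge if you want to claim protection, since size and charge show association alone. Then check size in your culture medium and proceed to uptake, dosing by the RNA actually recovered.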